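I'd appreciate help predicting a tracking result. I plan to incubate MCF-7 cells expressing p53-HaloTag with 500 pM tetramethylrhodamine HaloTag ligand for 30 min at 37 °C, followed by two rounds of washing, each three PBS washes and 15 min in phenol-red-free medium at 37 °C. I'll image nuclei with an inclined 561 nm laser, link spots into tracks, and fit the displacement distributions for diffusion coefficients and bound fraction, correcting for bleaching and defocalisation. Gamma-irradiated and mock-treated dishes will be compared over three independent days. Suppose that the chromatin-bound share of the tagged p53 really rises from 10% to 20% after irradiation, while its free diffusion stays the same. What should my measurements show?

Let's draw two populations. Bound p53 moves little more than our localisation error, while free p53 takes much longer steps. The fit estimates their weights, so we need to ask whether anything besides binding changes those weights between dishes.

First, irradiation stabilises p53, so treated nuclei may contain more tagged protein. More spots could mean more incorrect links, an error that wouldn't cancel against the mock. But 500 pM ligand labels only a small share of the protein, and linking becomes troublesome only when spot spacing approaches the distance travelled per frame. With spots micrometres apart and steps of roughly a few hundred nanometres, a severalfold rise should be tolerable. We can confirm that from the spots per frame.

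Second, leftover dye could add fast tracks or stuck spots. To halve our difference by dilution, it would have to supply about half of all tracks. With so little ligand and two rounds of washing that include time for it to leave the cells, that is unlikely.

Third, free molecules leave the focal slice sooner than bound ones, which inflates the raw bound share. We are correcting for that, and because free diffusion is unchanged, the same correction applies to both conditions. Any residual error could shift the absolute values somewhat, but it wouldn't erase or reverse a doubling.

So we should measure a bound fraction near 10% in mock cells and near 20% after irradiation, give or take a few points as a rough allowance. The short-displacement peak should grow, the mobile share should fall from about 90% to 80%, and the fitted free diffusion coefficient should stay the same within error. That would show greater chromatin occupancy, without telling us whether p53 binds more often or stays longer.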